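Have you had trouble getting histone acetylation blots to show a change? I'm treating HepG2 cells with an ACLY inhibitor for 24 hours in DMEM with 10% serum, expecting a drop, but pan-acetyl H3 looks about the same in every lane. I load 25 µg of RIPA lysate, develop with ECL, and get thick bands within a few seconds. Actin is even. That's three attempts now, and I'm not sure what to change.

My best bet is that the blot is saturated. Histones are abundant, and thick bands within seconds could easily hide a 30 to 50% drop. Even actin doesn't reassure me, because RIPA extracts chromatin inconsistently and much of it can be lost in the pellet.

First, run a twofold dilution series of your existing vehicle and treated lysates, from 10 µg down to about 0.6 µg. Use a digital imager and pick a load where halving the sample halves the signal, diluting the antibodies further if necessary. Normalise to total H3 on a parallel blot or in a second fluorescent channel.

For new samples, lyse directly in SDS buffer and sonicate, or acid-extract nuclei in 0.2 M HCl and load 0.5 to 2 µg. Include 5 mM sodium butyrate during nuclear isolation to limit deacetylation, and use a 15% gel with a 0.2 µm membrane.

If the lanes still match within the linear range, the cells are probably compensating with acetate. HepG2 cells readily make acetyl-CoA through ACSS2, and ordinary serum supplies the substrate. Compare vehicle and inhibitor in regular serum, 10% dialysed serum, and dialysed serum plus 1 mM acetate. A drop that appears with dialysed serum and disappears with acetate would be good evidence for this. If you need to keep regular serum, add an ACSS2 inhibitor instead. I'd also probe H3K27ac or H3K9ac, since a pan-acetyl antibody can obscure changes at individual sites.

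Should that show nothing, check that the drug is working by running a dose range and measuring acetyl-CoA or labelled glucose incorporation into fatty acids, with ACLY siRNA as your fallback. If it happens to be bempedoic acid, switch compounds now, because it needs activation by ACSVL1, which HepG2 cells do poorly.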